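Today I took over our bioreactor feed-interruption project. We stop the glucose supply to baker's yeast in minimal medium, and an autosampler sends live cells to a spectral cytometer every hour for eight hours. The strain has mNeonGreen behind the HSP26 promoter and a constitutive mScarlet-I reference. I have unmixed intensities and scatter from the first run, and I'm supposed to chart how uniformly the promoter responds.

Ordinarily I'd plot unmixed green over unmixed red, but once the glucose is gone, that ratio also reflects pH. Some of the cells will probably turn strongly acidic while their neighbors don't. The familiar pKa figures suggest that both proteins would fade together, yet in yeast mNeonGreen fades and mScarlet-I largely doesn't. My time course could fork with no fork in promoter activity. Spectral unmixing only separates emitted light, so it can't restore the missing green.

I therefore need a strain whose sole red signal is HSP26-driven mScarlet-I. After confirming its heat-shock response, I'll repeat the interruption, retain unbudded singlets, and calculate red height divided by forward-scatter height at every time point. Size won't capture all the variation in general expression, but a green denominator would inflate the acidic cells' values.

I can't predict the acidic fraction in our vessel, so constitutive strains for both proteins get the same feed stop. I want to see red correlate with scatter and red/scatter keep one peak. If constitutive green forks too, I won't interpret a fork in the first run as regulation.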